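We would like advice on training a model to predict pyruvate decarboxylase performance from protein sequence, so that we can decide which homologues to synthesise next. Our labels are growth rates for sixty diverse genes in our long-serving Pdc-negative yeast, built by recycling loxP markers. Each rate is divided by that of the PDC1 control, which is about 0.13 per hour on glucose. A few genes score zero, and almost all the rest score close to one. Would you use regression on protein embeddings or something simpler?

Check the labels before choosing a model. Your control grows at roughly a third of the usual rate for healthy yeast, which normalising has concealed. A background defect may be holding all adequate enzymes to one speed, leaving a model to learn mostly noise.

Measure the wild-type ancestor alongside the PDC1 and empty-vector transformants in the same medium. Obtain each rate from ln(OD) versus time in exponential phase, and compute rescue divided by ancestor. Some loss from plasmid burden is normal, but a large gap with scores this flat justifies a new host.

Use Cas9 on a healthy parent to remove PDC5, PDC6 and finally PDC1, preserving THI3. Propagate it on ethanol plus glycerol and cure the guides. Confirm that rescue improves, which also tests whether the old background was responsible.

Then regenerate all sixty labels and compare a subset with extract activities. If differences now exceed replicate scatter, start with simple regularised regression. Postpone the synthesis order until then, because no model can recover differences the assay never recorded.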